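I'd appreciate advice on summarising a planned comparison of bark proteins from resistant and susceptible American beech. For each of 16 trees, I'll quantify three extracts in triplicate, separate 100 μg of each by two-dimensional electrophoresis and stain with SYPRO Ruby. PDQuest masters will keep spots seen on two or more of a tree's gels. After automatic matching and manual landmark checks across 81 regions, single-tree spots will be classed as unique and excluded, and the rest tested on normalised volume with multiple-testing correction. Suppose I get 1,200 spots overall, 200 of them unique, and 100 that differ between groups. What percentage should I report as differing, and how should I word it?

I first need the denominator to match the question. Removing 200 unique spots from 1,200 leaves 1,000 that had a chance to be called different. Dividing by 1,200 gives 8.3%, but implicitly treats untested spots as showing no difference.

Could those unique spots just be too faint, or mismatched, in other trees? Some probably are. Normalisation cancels overall loading differences for detected spots, but cannot recover one below the detection limit. Still, triplicate assays, equal loads and three gels per tree make large, consistent loading errors unlikely, and a spot seen in only one tree offers little evidence of a group difference. Even if all 200 became testable and none differed, the figure would move only from 10% to about 8%. I would simply avoid calling them biologically tree-specific.

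I also wonder whether bark compounds could bias the protein assay differently in the two groups. That would mainly scale whole gels, which normalised volumes largely cancel, so it is unlikely to generate 100 differences. The remaining limit is that one protein can yield several spots, so my unit must be spots.

I would report 10%, worded as follows: "Of 1,200 spots detected, 200 were detected in only one tree and were excluded. Of the remaining 1,000 matched spots, 100 (10%) differed significantly in normalised volume between resistant and susceptible trees after multiple-testing correction." I would add the correction method and threshold.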